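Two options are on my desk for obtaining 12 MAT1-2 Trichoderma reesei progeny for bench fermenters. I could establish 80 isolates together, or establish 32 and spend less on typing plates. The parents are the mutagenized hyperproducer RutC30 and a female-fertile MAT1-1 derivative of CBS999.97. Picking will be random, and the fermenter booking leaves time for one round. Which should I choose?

The smaller option counts on half the living offspring being the right type, despite one parent's battered genome. If some meiotic products can't grow, alleles linked to the trouble become rarer, and no fairness in picking restores them.

For this pair the loser is MAT1-2, perhaps because of RutC30's rearrangements, though that's unproven. From 32 isolates I'd expect eight or nine, and I'd probably leave fermenters empty.

I'll establish 80. The number to plan with is the frequency across all viable progeny of these parents, about 0.27. It isn't one half, or the enriched share found among high secretors. At 0.27, 65 isolates give about 95% assurance of 12, and 80 cover a cautious 0.22. I'll divide 80 by our establishment rate, and pick every germling from each plate I use.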